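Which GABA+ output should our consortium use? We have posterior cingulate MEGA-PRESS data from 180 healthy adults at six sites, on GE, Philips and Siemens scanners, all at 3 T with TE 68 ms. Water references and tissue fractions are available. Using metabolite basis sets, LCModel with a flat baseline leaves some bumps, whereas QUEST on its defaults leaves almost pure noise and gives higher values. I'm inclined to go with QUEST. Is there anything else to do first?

Editing passes macromolecule signal along with GABA, in roughly equal shares at 3.0 ppm, and another feature appears at 3.2 ppm, especially on Siemens. Your basis accounts for neither extra signal. If they have vanished from the residual without a baseline to take them, GABA has probably expanded to absorb them. Your bumpier fits may therefore distinguish people better.

1. For each vendor, superimpose the averaged spectrum, components, baseline and residual. Favour fits with neither GABA covering 3.2 ppm nor a baseline bulging into the main peak.
2. Ideally, rerun with a stiff baseline and a macromolecule Gaussian (3.0 ppm, 14 Hz FWHM, two protons), reporting it together with GABA. Expect modest gains, and replot, because it can also take up the artefact.
3. Take water-referenced estimates without tissue correction. Within each method, multiply by the global median divided by the site median.
4. Exclude bivariate outliers, rank-correlate with grey matter fraction, and bootstrap subjects to compare methods. Grey matter holds more GABA than white, so distrust a clear loser.

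The broadening explanation is inferred from fit shapes, so confirm it in your own plots.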